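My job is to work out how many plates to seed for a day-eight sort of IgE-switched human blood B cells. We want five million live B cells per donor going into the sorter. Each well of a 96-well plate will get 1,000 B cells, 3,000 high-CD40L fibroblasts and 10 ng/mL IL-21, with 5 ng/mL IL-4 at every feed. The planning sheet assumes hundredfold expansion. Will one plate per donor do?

On paper, fifty wells suffice. But I'm borrowing a growth figure, and such figures belong to whole recipes. Add one signal and the others may no longer have the same effect, so even a supposedly helpful extra can invalidate the estimate.

A hundredfold is what good high-CD40L cultures reach without IL-4. Ours will have it throughout. Perhaps cells pushed hard to divide cope badly with the DNA breaks of switching, though that is only a hypothesis. Whatever the reason, my estimate is likely to be too high. If the yield were halved, even a full plate would fall short, and I'd find out at the sorter.

So the recipe has to be settled before the plate count. As little as 1 ng/mL IL-4 can depress viability and yield alongside IL-21, and strongly expressing feeders aggravate this. I'd drop it if numbers were all we wanted. Since we need IgE, I'll pilot about 4,000 low-expressing feeders per well, expecting better survival and expansion over the first week. IL-4 will go in once, at seeding, titrated from 0.1 ng/mL, and feeds will carry only IL-21. I'll include our present clone and wells without IL-4, then calculate plates from day-eight live counts and IgE frequencies, confirmed in new donors.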